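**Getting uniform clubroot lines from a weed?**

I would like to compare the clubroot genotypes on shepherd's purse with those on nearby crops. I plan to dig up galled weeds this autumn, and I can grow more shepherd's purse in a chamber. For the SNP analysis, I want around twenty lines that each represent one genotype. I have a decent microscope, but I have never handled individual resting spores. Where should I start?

**Best answer**

My first try would be whole host cells, since inoculating with individual spores can leave you with mostly healthy plants. With Alberta strains in fresh, chamber-grown canola galls, the spores out of one washed cell take about nine times in ten and usually give a nearly pure isolate, even from a thoroughly mixed gall. My money is on each cell being dominated by one genotype, though the seedling could be doing some of the sorting. I'd bet on it working in your weed too, but run a pilot before going for twenty.

First, pass your field material through susceptible plants in the chamber. Take fresh galls when the spores are mature and nothing is rotting, which is around five weeks in canola. Keep a piece for DNA, and find a gall with both alleles at two or more SNPs.

Here is one recipe. Chop the tissue into 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase, and give it 90 minutes in the dark at 22–23°C and 40 rpm. Fish out single, undamaged cells full of spores. Walk each through fresh drops of water until you see no loose spores. Put it in 100 µL of water with 40 small beads, vortex on low for 12 minutes, and pipette the lot onto three six-day-old susceptible seedlings sharing a pot.

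Do about ten pots like that, ten with the same number of spores from bulk suspension, and ten with single spores. Five weeks later, count infected pots and genotype the galls. If bulk looks just as clean, you might get away with diluting.

Check every line at the parent's mixed markers, as the odd one stays mixed. To confirm, sequence purified spores to about 40× without filtering out mixed calls, and look for about 1% or less of called SNPs being mixed. If cells do well in the pilot, scale them up, keep the lines that pass, and re-isolate the others.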